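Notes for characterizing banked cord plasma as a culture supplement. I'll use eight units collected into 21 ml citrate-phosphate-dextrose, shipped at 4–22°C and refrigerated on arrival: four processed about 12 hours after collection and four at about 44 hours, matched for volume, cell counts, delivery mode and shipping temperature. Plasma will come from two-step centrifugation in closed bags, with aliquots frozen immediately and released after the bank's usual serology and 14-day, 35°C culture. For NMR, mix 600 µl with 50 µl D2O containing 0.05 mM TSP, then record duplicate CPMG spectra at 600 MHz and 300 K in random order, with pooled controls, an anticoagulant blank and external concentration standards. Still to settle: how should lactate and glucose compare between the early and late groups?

The dextrose in the anticoagulant sets the glucose baseline. The 21 ml contributes about 2.7 mmol, putting plasma glucose at roughly 30 mM in a typical unit, far above the native level. Blood cells therefore have ample substrate and keep glycolysing until separation, producing about two lactates per glucose.

The late units get 32 extra hours of cell contact, mostly refrigerated. As a rough estimate, that adds 1–3 mM lactate and removes 0.5–1.5 mM glucose, with larger changes if cooling is slow. This is a substantial fraction of the starting lactate but only a few percent of the glucose.

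Could bacteria produce the same pattern? They would need to reach many millions per ml to rival billions of red cells per ml. Collection contaminants usually start at tiny numbers, grow poorly in the cold, and would very probably be caught by the 14-day culture. Closed processing and immediate freezing leave little later opportunity, so bacteria are not a credible explanation in released units.

Expect higher lactate and slightly lower glucose at 44 hours, due to continued blood cell glycolysis. Lactate should be the clearer marker. With four units per group, the glucose difference may be lost in small variations in anticoagulant dilution. Report both against the external standards, alongside each unit's time to processing.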